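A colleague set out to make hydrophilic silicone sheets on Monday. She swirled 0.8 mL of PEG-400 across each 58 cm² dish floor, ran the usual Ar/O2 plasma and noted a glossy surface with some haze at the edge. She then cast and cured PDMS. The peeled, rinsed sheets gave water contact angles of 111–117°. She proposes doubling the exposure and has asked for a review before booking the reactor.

A longer exposure would leave the likeliest fault in place. Her volume corresponds to about 140 μm of liquid, whereas transfer needs about 20–30 μm. The gloss suggests that the skin never closed, and the angles match uncoated PDMS. Both are expected once depth exceeds roughly 50 μm. The skin buckles as it forms, and it probably survives casting only when the bottoms of its folds sit on the dish.

She should keep her settings for now and repeat the work as follows.

1. Treat the bare dish with Ar/O2 plasma to help PEG spread, then weigh it.
2. Add about 6 g of PEG so that the whole floor is wet.
3. Turn the dish to face downward at about 35°, and let it drain and degas under vacuum. An hour is a sensible start, while a few minutes will leave too much.
4. Weigh the residue, which should be 0.13–0.20 g. Its depth in micrometres is 10,000 × grams/(1.123 × 58), although PEG on the sides will bias this upward.
5. Adjust the draining time to reach that mass, and then run the plasma.
6. Cast only on a skin that looks matte and complete. Local haze calls for longer drainage next time.
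7. Peel, rinse and test several positions for angles of 20° or lower. Check for PEG infrared absorption near 2860 and 3100–3650 cm⁻¹.

Some patchiness will remain with Ar/O2 even at the correct depth. If she needs uniform sheets, she can then move to about 200 nm of ethylene plasma polymer between two argon treatments.

The cutoff is only approximately known, and contact with the floor has not been seen directly. Recording residue mass alongside contact angle for every dish will show where the limit lies in her setup.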